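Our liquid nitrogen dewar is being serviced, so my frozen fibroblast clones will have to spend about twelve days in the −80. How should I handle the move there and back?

Twelve days at −80 is fine for fibroblasts, and you should see little or no loss of viability. The main risk is warming during the transfers, so keep the vials on dry ice whenever they're out.

1. Clear a space at the back of a reliable, rarely opened freezer, ideally one with an alarm and backup power. Prechill labelled boxes there, and print or photograph your inventory.
2. Bring a lidded foam box of dry ice to the dewar. Wear a face shield and insulated gloves, and work with good ventilation. Vials stored in liquid can burst as trapped nitrogen expands, so if possible hold them in the vapour phase for a day beforehand.
3. Lift one rack at a time, let it drain, and move whole boxes straight into the dry ice. Do any sorting with the vials buried in it, since a single vial warms substantially within a minute in room air. Leave the carrier lid loose.
4. Put the boxes directly into the −80. There's no need for a controlled-rate container in either direction. Add a note with your name and the dates so nobody moves them.
5. When the dewar returns, fill it and let it stabilise for 24 to 48 hours, checking that the level holds and the alarm works.
6. Cool the racks first, carry the boxes back on dry ice, and load them promptly. Record the new positions and the time spent at −80.

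If any clone is irreplaceable, split its vials between two freezers, or ask a neighbouring lab for a few nitrogen slots. Borrowed nitrogen space is also the better option if the service stretches into months.

For reassurance afterwards, thaw one spare vial quickly at 37 °C and check attachment the next morning. Normal attachment and growth mean you can carry on without rebanking.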